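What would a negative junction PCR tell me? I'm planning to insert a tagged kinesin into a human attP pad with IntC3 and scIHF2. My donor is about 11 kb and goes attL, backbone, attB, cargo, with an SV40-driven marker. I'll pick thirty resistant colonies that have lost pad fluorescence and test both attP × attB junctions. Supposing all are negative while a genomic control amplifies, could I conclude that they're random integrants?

Best answer: Your two PCRs test the same hypothesis, namely which of two donor sites gets used. When there are several ways to reach a destination, ruling out one doesn't show that nothing arrived, even if it is the textbook way. Your control establishes that the DNA amplifies, but says nothing about whether you drew the right product. A plasmid entering through attL could fail both tests while sitting exactly in the pad, and you would wrongly call it random.

So no, especially as attL is the site IntC3 prefers when offered both. It inserts the full plasmid without cutting out the backbone first. No one has explained this, and it hasn't been tested widely.

Draw pad promoter, attP, backbone, attB, cargo, attL, pad reporter. Amplify from promoter into backbone, and from the far end of the cargo into the reporter. Keep your attB reactions, and map a backbone-free insertion too, since it shares that cargo–reporter junction. Don't take resistance plus a fluorescence change as proof either, as perhaps only a third of such colonies will be confirmed. Call a clone targeted once you have subcloned it and sequenced both junctions.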